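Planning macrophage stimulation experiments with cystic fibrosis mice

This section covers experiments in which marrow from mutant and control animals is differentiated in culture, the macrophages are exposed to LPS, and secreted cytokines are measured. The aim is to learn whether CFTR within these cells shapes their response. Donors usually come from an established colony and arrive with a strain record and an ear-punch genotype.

1. Exclude donors carrying Tg(FABP-hCFTR). This gut rescue transgene also produces human CFTR in macrophages, so a normal response cannot establish that CFTR is unnecessary.
2. Pair transgene-free nulls with wild-type littermates. Putting the transgene in both groups leaves both expressing CFTR.
3. Assay the cultured macrophages for mouse and human CFTR RNA, because genotyping and mouse-only primers miss human expression.
4. Confirm protein loss with an antibody recognizing both species. Interpret cytokines only after deficiency is established, since residual CFTR could conceal an effect.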